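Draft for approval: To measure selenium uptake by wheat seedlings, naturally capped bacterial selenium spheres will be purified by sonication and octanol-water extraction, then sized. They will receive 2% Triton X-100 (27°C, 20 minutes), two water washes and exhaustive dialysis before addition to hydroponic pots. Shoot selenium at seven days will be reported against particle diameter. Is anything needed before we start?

Comments: Residual selenite would ordinarily be the concern, but dialysis removes it. What remains is that the material is characterised before its last surface treatment. Any reagent that disturbs a stabilising layer may change the effective size, however little it dissolves. The roots could thus receive settling clumps, and poor uptake would be attributed to small spheres that they scarcely encountered.

Triton is capable of aggregating these particles more than boiling 10% SDS, even though more of the lipid-rich cap survives it. Nor can SDS be trusted to hold size, because the same strain can give stable or rising diameters, and the cause is unknown. Since outcomes differ from lab to lab, verify yours before sowing.

1. Keep an untreated portion from each of three batches, with matching washes and dialysis.
2. Assay lipid, protein and carbohydrate per milligram of dry particles, calculating each loss as 1 − treated/untreated.
3. Move sizing to after dialysis, adding polydispersity, zeta potential and electron microscopy of several fields.
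4. If Triton produces clusters, omit it, even when the cap assays show almost no loss.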